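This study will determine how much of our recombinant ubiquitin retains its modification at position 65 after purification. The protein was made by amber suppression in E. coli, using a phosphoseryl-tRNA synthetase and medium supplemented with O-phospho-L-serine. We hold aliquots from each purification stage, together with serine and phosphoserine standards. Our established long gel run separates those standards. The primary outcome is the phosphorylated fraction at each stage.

Samples will receive the established long Phos-tag run. A shorter run is needed when a protein carries the CH2 phosphonate analog of phosphoserine, which can migrate far above both natural forms and become diffuse while they separate. These cultures received ordinary phosphoserine, so that concern does not apply, and stopping early could merge the bands we need. We will run until the standards resolve, measure both bands, and report phosphorylated intensity divided by their summed intensity. A phosphatase-treated aliquot will confirm the assignment of the shifted band.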